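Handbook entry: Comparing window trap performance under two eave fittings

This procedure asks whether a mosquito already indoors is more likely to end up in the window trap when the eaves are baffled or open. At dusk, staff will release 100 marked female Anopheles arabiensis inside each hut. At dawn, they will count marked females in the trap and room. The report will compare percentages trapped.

With wild mosquitoes entering freely, baffles can raise the trap's share while the room count falls and catch shows no detectable gain. Labs differ on that result, so check trap and room counts in any wild collection. Here the denominator is a known number released indoors. It cannot shrink, and the ordinary percentage is valid.

1. Run both fittings on the same nights and rotate fittings and sleepers, so that weather, huts and hosts do not favour either one.
2. Change the mark for each release and count only that batch, because wild entrants and earlier survivors are not among the 100.
3. Divide the marked females trapped by the number released. Those that escape or go missing stay in the denominator, since they also had a chance of capture.
4. Compare the fractions with a confidence interval, allowing for hut, sleeper and date, because females released together share conditions.
5. Describe the result as capture after entry, which is what an indoor release measures. Prefer a fitting for that purpose when its fraction is clearly higher.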